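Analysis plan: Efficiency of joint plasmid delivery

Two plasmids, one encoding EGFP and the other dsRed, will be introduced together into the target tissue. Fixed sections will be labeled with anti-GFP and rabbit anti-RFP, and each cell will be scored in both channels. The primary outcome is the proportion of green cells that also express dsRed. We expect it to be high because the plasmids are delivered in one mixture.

Scoring will begin only after tissue given EGFP alone has been stained with every antibody and imaged identically. Certain rabbit anti-RFP antibodies recognize EGFP too, which would produce the very overlap we expect while leaving dsRed-only cells purely red. Evidence for this is limited to one antibody in culture, so we will test ours directly. If control cells turn red only when anti-RFP is included, we will substitute another antibody and revalidate. Even near-total overlap will be reported as co-expression only once this control is negative or native dsRed fluorescence confirms it.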